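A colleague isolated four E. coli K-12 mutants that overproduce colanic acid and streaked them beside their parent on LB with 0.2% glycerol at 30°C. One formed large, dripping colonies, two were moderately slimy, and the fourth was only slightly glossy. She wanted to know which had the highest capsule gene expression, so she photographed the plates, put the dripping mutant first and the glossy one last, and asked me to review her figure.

Mucoidy can mainly reflect how much colanic acid is shed. A strain that keeps its polymer anchored may look barely mucoid while expressing the capsule genes far more strongly, so the glossy mutant could belong first. For now, her figure should describe the colonies and call the expression ranking undetermined. I suggested these steps.

1. Grow all five strains in broth matching the plates' medium and temperature. Sample exponential and stationary phases, since the order can change.

2. Before harvesting, spin 1 ml at 3,300 × g for 10 minutes and divide mid-depth turbidity by starting turbidity. Cells with anchored capsule can stay suspended, so pouring off cloudy liquid may discard the cells she needs. Exclude viscosity by checking that resistance survives dilution and that added wild-type cells pellet normally.

3. Rank expression by RT-qPCR of *wza*, including the suspended cells in each sample. Use *rprA* as a second readout of Rcs activation. Normalize to 16S rRNA and then to the parent.

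4. For total polymer, boil whole culture for 15 minutes, clarify it, digest nucleic acids and protein, and dialyze. Assay fucose against standards with the sulfuric acid and cysteine reaction near 400 nm.

5. For shed polymer, spin an unboiled aliquot of that culture at 15,000 × g for 30 minutes and process only the clear top zone. Avoid filters, which can retain even free polymer. Cell-free fucose divided by total fucose gives the shed fraction, and the rest is cell-associated.

6. Confirm that deleting *wcaJ* or *rcsB* removes both mucoidy and resistance to pelleting.

She should not simply reverse her order. The evidence linking appearance to shedding is thin and relates broth measurements to colonies on agar, and it remains a hypothesis that strong activation causes anchoring. Her own transcript measurements must decide.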